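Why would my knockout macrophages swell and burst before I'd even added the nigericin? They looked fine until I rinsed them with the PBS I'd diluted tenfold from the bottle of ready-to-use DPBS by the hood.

They almost certainly burst from osmotic shock. Ready-to-use DPBS is already 1×, so diluting it tenfold with water gave roughly 30 mOsm/kg instead of about 290. Water rushes into cells at that strength, and they can swell and rupture within minutes, whatever their genotype. Only the 10× concentrate needs diluting.

Check that the label says 1×, discard your dilution, and repeat with fresh cells, rinsing gently with warm, undiluted DPBS or medium. You can try one spare well first and watch it for ten minutes to confirm that the cells stay intact. If you don't need to remove the LPS, you can also skip the rinse and add nigericin straight to the priming medium.

Exclude every well that got the diluted rinse, including any wild-type wells that look fine. Lysis raises background LDH, and hypotonic swelling can itself activate NLRP3 in primed survivors.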